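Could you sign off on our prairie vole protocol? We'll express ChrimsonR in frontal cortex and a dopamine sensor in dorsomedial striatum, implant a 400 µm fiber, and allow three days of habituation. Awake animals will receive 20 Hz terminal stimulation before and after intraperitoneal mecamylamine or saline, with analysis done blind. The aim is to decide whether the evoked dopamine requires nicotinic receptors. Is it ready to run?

One thing gives me pause: the decision rests on whether an intensely driven response survives a treatment that may disable only part of its target. Where a fraction of normal activity is enough for a full signal, considerable damage goes unseen. In antigen presentation assays, chloroquine can deplete the molecules that show peptides to T cells while the added-peptide control looks perfect, probably because so much peptide is supplied.

For you, the excess would come from the light, and the unseen loss would be the blocked receptors. You could end up reporting that voles lack a mechanism they actually use.

I can only suspect this in voles. In mice, however, systemic mecamylamine as high as 10 mg/kg can fail to dent optogenetically evoked dopamine while greatly reducing visual responses. Infused locally, it cuts that optogenetic signal by around 60%. Excess drive is an unconfirmed explanation, so turning down the light is no guarantee.

Please revise the implant before surgery. Use an optofluid cannula to stimulate, record and infuse at the same spot. Begin with the mouse recipe of 0.6 µL of 2 µg/µL mecamylamine over ten minutes, recording before and after, and judge dependence against identical saline infusions in the same voles on counterbalanced days.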